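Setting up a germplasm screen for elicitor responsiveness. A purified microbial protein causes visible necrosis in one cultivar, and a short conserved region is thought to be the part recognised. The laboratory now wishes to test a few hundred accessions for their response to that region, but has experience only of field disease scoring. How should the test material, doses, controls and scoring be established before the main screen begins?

I would screen with a synthetic peptide covering the conserved region, but first confirm that it reproduces the protein's effect in the responsive cultivar. Free peptides can trigger defence without necrosis, even when the same sequence kills on a carrier protein. If yours gives no necrosis, have a collaborator or supplier make the region as a His-tagged maltose-binding protein (MBP) fusion. This may not work for every elicitor, so pilot it too, with identically purified MBP as the negative control. Failing that, use a luminol leaf disc assay for the oxidative burst, or screen with the protein.

Order one batch of peptide at 95% purity, plus a scrambled control. About 10 mg is usually ample. Prepare 1 mM stocks, in water if soluble, and freeze single-use aliquots.

Pilot 0.01, 0.1, 1 and 10 µM on the responsive cultivar and about ten diverse accessions, grown together under controlled conditions. Infiltrate fully expanded leaves of matching age with a needleless syringe, practising with water first and outlining each patch. Choose the lowest consistently effective dose, plus one tenfold higher to catch weak responders.

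Give every accession peptide, scrambled peptide and solvent alone (or fusion, MBP and buffer), and include the responsive cultivar, whole protein and any known nonresponder in every batch. Start with four plants per accession in randomised blocks.

Photograph the pilot daily for five days to fix a scoring day and build an illustrated scale, from 0 for no reaction to 4 for complete necrosis. Score blind, checking that two people agree. Begin the screen once the controls separate cleanly in two independent runs, and retest positives on a fresh sowing.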